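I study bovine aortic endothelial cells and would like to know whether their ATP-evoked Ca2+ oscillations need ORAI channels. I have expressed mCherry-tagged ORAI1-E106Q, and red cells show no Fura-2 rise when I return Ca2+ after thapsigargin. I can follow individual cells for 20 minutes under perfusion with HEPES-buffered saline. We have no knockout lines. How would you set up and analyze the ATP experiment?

Most people would compare red cells with controls and call any surviving spikes ORAI-independent. However, E106Q can flatten an add-back while only partly inhibiting oscillations, probably because influx below the dye's detection limit refills stores. With carbachol, spiking can persist in HEK293 cells but largely stops in HSG salivary cells. The residual influx is inferred, and neither outcome can be assumed for bovine endothelium given ATP.

1. Establish what zero entry looks like during ATP stimulation, because everything else depends on this. Find a dose at which most controls oscillate. Then record mCherry-only cells, mutant cells and controls treated with 5 µM Gd3+ side by side in 2 mM Ca2+. Keep mutant expression similar across coverslips, and leave out phosphate, which precipitates Gd3+.
2. Perfuse 5 µM Gd3+ onto mutant cells that continue spiking, leaving other coverslips untreated to reveal spontaneous rundown. If Gd3+ stops them, they were probably running on residual entry.
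3. Add thapsigargin at the end to pair each cell's spike pattern with its maximal entry.
4. Count repeated spikes returning to baseline as oscillation, a signal holding at least 25% of the initial peak for five minutes as a plateau, and at most one spike as no response. Give all three fractions per coverslip, plus frequency among oscillators. Partial inhibition can convert plateaus to oscillations, so the oscillating fraction alone can mislead.
5. Where responses fade, repeat with 1 mM Gd3+ to block both entry and extrusion. If oscillations return, release and reuptake are intact.

Call the block functionally complete only if mutant cells run down like the zero-entry reference. If they outlast it and remain sensitive to Gd3+, report partial inhibition. If the reference also keeps spiking, entry may be dispensable over your recording period. Measure any downstream response directly, since cells can oscillate without moving NFAT into the nucleus.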